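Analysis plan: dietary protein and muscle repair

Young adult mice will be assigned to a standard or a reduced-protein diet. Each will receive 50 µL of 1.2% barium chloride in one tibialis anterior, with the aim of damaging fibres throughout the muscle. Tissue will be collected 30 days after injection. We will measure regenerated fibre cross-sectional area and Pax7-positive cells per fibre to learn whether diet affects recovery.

Injection size is a concern when satellite cells are examined within about a day of injury, because 50 µL leaves far fewer detectable at 18 hours than 10 µL. Our endpoint is day 30, when satellite cell behaviour is similar with either volume. We also need widespread damage, and patches spared by a small injection would confound the assessment of repair.

We will therefore inject 50 µL as planned, score sections blind to diet, and compare fibre area and cell counts between groups with the mouse as the unit of analysis.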